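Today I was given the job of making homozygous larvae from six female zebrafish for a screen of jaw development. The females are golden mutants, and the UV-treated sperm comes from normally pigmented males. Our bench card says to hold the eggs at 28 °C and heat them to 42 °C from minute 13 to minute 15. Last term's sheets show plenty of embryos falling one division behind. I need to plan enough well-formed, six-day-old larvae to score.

Those sheets suggest that doubling works, but they say nothing about heat damage. I could lose around two thirds of the cleanly stalled embryos to death or deformity within a day, and deformities would confuse a jaw screen.

The stage I heat is the main thing to get right. At 13 minutes the pronuclei are still converging, and at the other traditional time, 22 minutes, mitosis is beginning. Both are sensitive. Tolerance is best for about two minutes between fusion and prophase, so I will provisionally start at 18 minutes. A weaker window comes near 24.

1. I will fertilize in vitro and hold everything at 28 °C. Every two minutes from 10 to 30, I will fix unheated embryos, then stain DNA, α-tubulin and γ-tubulin to find when fusion finishes here.
2. If that is near 18, I will split several clutches among starts at 13, 16, 18, 20, 22 and 24 minutes. Wider spacing around the peak could skip it. Each group gets two minutes at 42 °C, moved in a mesh-bottomed tube.
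3. At 35–45 and 50–60 minutes, I will pick embryos one division behind controls. One-cell and two-cell stalls both stay. Those with irregular cleavage or acellular patches go.
4. I will score morphology at one day and swim bladders at five to seven days, writing down every denominator.
5. For each start, I will calculate yield as (clean stalls/treated) × (normal/clean stalls) × (inflated/normal).
6. I will check spreads from a sample for 50 chromosomes, as opposed to the haploid 25. Larvae should be golden, since dark pigment would reveal a paternal contribution.

The swim bladder advantage has only limited support, and gains per egg or in adult survival are not established. I will therefore size the screen by dividing the larvae needed by my own measured yield.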